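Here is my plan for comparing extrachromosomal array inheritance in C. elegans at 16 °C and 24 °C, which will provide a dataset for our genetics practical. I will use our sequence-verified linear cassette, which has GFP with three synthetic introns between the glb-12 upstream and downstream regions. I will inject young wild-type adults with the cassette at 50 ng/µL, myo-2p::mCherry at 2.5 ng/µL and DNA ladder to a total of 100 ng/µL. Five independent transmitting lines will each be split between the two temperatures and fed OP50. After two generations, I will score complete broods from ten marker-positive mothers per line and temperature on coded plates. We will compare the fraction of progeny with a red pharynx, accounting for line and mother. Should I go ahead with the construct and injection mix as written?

I am really being asked whether a red pharynx will report array inheritance fairly at both temperatures. That requires an array that is reasonably harmless and a marker that stays visible, so I will start with the cargo.

Extra copies of glb-12 might worry me, because this globin has a role in reproduction. But your cassette puts GFP between the flanking regions, with no globin coding sequence described, so it should not overproduce the protein. Many promoter copies could conceivably titrate a transcription factor, though nothing here points to that. The synthetic introns aid expression and give me no reason to expect altered segregation.

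Next I consider the mix. The myo-2 marker can be toxic at high doses, but 2.5 ng/µL is low and should still be easy to see. The ladder contributes 100 − 50 − 2.5 = 47.5 ng/µL, bringing the total to a level that supports heritable arrays. Linear DNA joins into arrays readily, and you will use only lines that transmit.

Could temperature-dependent silencing imitate loss? Repetitive arrays are silenced most strongly in the germline, whereas you are scoring a strong somatic promoter as present or absent. A modest change in brightness should not alter that call, and GFP expression does not enter into it. Mosaic animals can carry the array outside the pharynx, so the red fraction is a proxy for transmission, but that mitotic loss is itself part of array inheritance.

I also wonder about the broods. Wild-type worms are fertile at both temperatures, and complete broods avoid comparing early progeny in one group with late progeny in the other. Arrays differ considerably, but splitting each line and accounting for line and mother handles that.

Yes, I would go ahead with the construct and mix as written. I am fairly confident you will get scorable, non-Mendelian transmission with clear differences among lines, though I cannot predict the size or direction of the temperature effect.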